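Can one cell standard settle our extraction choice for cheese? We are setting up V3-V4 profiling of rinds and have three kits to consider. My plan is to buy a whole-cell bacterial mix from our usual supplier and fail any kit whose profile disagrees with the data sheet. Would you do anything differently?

I would add a mix from a second supplier, because a mismatch need not mean a bad kit. In V4 sequencing, at least one ATCC MSA2002 lot gives heavily inflated *Bacillus* with methods that handle Zymo's mock reasonably well. Whether your mix and primers do anything similar needs checking.

Run duplicate extractions of both whole-cell mixes with each kit and compare them with their expected 16S profiles. Make a tentative choice for your rinds using both, unless all the kits badly skew one alike. In that event, document the skew and choose on the other.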